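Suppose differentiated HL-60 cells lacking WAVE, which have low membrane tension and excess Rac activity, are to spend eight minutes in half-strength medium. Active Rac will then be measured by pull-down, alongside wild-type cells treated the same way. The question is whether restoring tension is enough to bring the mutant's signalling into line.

Tension is the one quantity here that goes unmeasured. Dilution drives water entry, which sets volume. Tether force instead follows f = 2π√(2κT), where κ is bending stiffness and T is apparent tension. Volume does not appear, and these mutants indeed swell roughly twofold without detectable lasting force gain. Rac rescue therefore cannot establish restored tension.

At constant stiffness, T(after)/T(before) = [f(after)/f(before)]², so force is what you need. Because laboratories disagree, measure it yourself, with volume, before dilution and through minute eight. Claim increased tension only if force rises clearly beyond an isotonic sham.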